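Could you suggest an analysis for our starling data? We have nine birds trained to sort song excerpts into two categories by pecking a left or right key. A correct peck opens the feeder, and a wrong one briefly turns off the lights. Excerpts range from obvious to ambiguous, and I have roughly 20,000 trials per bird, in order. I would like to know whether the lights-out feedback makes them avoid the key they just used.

Build the analysis around when each bird was listening. Skilled birds make few mistakes, so occasional bouts of pecking one key regardless of song can dominate the errors. An overall estimate could then show repetition even if listening birds switch.

Start by regressing choice on the song, session bias and seven lags each of rewarded and unrewarded choices, signed by side. Be suspicious if error weights stay positive and level, or if repetition becomes likelier as errors accumulate.

For your main result, fit a GLM-HMM, which infers hidden states with their own song sensitivity and key bias. Try one to four states from multiple starts, judged by held-out likelihood. Each key may need its own disengaged state. Refit the regression separately for engaged and disengaged trials, assigned at 0.8 probability, computing lags before splitting. Report both beside the pooled fit, with error counts and intervals across birds.

Reversal has little evidence across tasks, so never adjust states to obtain it. Check your weights against simulated birds that change state but ignore history, processed identically. If one state predicts equally well and neither warning appears, keep the pooled fit.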